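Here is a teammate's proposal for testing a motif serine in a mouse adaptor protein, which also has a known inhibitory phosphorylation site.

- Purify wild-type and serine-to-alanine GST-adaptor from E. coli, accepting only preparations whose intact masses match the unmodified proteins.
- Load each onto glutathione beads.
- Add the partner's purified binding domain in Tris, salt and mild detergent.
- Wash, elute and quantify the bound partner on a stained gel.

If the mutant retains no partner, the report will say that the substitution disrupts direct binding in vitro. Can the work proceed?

Go ahead with wild type and the single mutant. They are the right comparison for this claim.

An inhibitory site complicates motif mapping when it can become phosphorylated. In HEK293T cells, for example, overexpressed GEF-H1 S399A loses IKKε binding at least partly because phosphorylation rises at inhibitory S886, and binding returns when S886 is also changed to alanine. An experiment of that kind needs a phosphorylation blot and a double mutant.

Here, both adaptor preparations must have the unmodified mass, and the binding mixture contains neither lysate nor ATP. The inhibitory site starts unphosphorylated and stays that way. Its phosphorylation cannot explain lost binding, so there is no reason to mutate it.

Carry out the pull-down in the usual way.

1. Purify the two adaptors in parallel, confirm their masses as planned, and check that both are soluble and undegraded.
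2. Load equal amounts onto equal volumes of beads. Prepare beads carrying GST alone to measure background.
3. Add the same concentration of partner to each tube, saving a sample of the input. Choose a concentration that gives a clear wild-type signal without saturating the bait.
4. Incubate all tubes for the same time at the same temperature, and wash them identically.
5. Elute, run the samples on one gel, and measure the bait and partner bands within the linear range of the stain.
6. Subtract the partner signal in the GST lane from each of the others, divide by the recovered adaptor, and express the mutant as a fraction of wild type.
7. Repeat with independent protein preparations.

The proposed wording is suitably exact, because it holds whether the substitution removes a contact or disturbs the local fold. If wild type reproducibly retains the partner and the mutant stays at background, report that the substitution disrupts direct binding in vitro.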